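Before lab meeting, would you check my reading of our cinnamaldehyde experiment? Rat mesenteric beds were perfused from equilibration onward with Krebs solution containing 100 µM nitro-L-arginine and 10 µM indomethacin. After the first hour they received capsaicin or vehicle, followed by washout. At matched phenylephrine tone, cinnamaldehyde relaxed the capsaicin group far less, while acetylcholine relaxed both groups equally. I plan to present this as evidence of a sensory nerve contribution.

Your perfusate already blocked nitric oxide and prostanoid synthesis in both groups. Capsaicin misleads when a dilator relies on endothelial nitric oxide, which the released neuropeptide CGRP suppresses while prostanoids keep acetylcholine looking normal. Neither pathway was available here, so that cannot account for your difference, and the equal acetylcholine responses indicate that endothelium-derived hyperpolarization held up.

Go ahead as planned. Subtract mean percentage relaxation after capsaicin from that after vehicle, give the confidence interval, and present it as support for a sensory nerve component under these conditions.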